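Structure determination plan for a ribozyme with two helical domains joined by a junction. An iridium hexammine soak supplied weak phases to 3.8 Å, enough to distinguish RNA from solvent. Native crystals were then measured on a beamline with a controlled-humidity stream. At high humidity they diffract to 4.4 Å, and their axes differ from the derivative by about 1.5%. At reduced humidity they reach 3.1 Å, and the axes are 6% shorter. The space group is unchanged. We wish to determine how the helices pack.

The standard choice would be to average the derivative map with the driest crystal, but this fails if drying has bent the junction. One rigid operator cannot superimpose two domains that have moved differently, and our map is too crude to supply separate masks and operators.

We will therefore average first with the humid crystal, despite its lower resolution. Its cell is close enough that the shape is probably preserved, yet may differ enough to add phase information.

After density modification, we will place tentative A-form helices and mask them. We will index consistently, supply the humid amplitudes and sigmas to DMMULTI, and refine from a near-identity operator.

Each domain's improved density will then become a separate molecular-replacement model for the 3.1 Å data. A poor search will prompt us to look for a hinge within that domain. Solutions must meet at the junction, and their combined phases must make both domains interpretable before we build and check Rfree.

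Evidence for this order is thin and comes from protein work, so we will verify that averaging improves backbone continuity.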